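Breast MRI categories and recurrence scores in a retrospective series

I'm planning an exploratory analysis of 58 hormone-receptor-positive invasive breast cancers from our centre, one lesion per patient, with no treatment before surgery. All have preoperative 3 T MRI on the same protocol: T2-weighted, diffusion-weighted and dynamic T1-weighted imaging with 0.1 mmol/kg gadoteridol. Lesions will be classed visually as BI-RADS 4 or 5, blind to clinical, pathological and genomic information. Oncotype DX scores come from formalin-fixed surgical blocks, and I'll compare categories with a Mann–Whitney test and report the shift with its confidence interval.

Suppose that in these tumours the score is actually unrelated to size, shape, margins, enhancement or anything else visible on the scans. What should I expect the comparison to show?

Let's imagine we finish with a convincing difference, although the blinding held and the protocol never varied. Working backwards, we need something linking category to score that those safeguards can't see.

We could look first at who entered the series. Oncotype testing is ordered selectively, and if small tumours were tested only when their pathology looked aggressive, selection could tie appearance to score. That matters for generalising to other patients. But our supposition is independence in these very tumours, so it has no room to create a difference here.

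Next we could look at the blocks. Biopsy-site inflammation or admixed stroma can nudge the score, and might do so more in small lesions. To mislead us, this would have to shift scores by several points preferentially in one category. Block selection and dissection limit that, and a link through size would again contradict our premise.

That leaves the split. Since all are cancers, most may be BI-RADS 5. With a score standard deviation of roughly 10, equal groups would give a 95% interval of roughly five points either way, and a split of 10 against 48 roughly seven. Imbalance costs us precision, but it doesn't manufacture a shift, and tied scores are handled by the usual correction.

We should therefore expect overlapping distributions, an estimated shift within a few points of zero, a confidence interval spanning zero and a non-significant Mann–Whitney test, apart from the usual 5% chance of a false positive. We would report no evident association, while noting that 58 cases cannot exclude a modest one.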